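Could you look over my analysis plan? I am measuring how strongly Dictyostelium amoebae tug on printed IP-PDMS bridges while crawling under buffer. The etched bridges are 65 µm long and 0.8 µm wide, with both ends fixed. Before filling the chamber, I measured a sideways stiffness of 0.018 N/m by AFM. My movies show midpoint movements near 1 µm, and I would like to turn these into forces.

Remeasure the stiffness under buffer, pushing sideways at midspan, and multiply that value by each live displacement. Wetting alone can leave such bridges roughly six times less stiff, whereas warming or two days of soaking changes little more.

Meanwhile, report about 3 nN instead of 18 nN, marked provisional because the factor comes from a single design and process.

Don't substitute a calculated stiffness or adjust your new measurement with an untensioned model. Submerged bridges can still be three to eight times stiffer than those models predict.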